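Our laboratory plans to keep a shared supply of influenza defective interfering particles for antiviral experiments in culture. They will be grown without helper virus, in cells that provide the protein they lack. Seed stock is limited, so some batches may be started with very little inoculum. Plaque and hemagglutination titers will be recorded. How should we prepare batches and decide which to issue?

The tiny inoculum matters. With DI244 in PB2-supplying MDCK cells, 0.0001 plaque-forming units (PFU) per cell gives normal titers but over tenfold weaker suppression. Assume other systems are vulnerable too.

1. Produce at 0.01 PFU per cell, because much lower inocula cost potency.
2. Apply 125 μL per million non-complementing cells, with a medium-only control as the baseline.
3. Add standard virus at multiplicity 0.01, since heavy challenges hide differences.
4. Count released virus at 24 hours on non-complementing cells, where only standard virus forms plaques.
5. Issue the strongest suppressor, because neither titer nor RNA ranks potency.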